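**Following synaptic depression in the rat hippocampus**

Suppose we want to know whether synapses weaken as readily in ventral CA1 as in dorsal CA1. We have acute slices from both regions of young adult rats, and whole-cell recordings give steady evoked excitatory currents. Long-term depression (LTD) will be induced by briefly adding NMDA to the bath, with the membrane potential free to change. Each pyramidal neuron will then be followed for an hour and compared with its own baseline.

The usual approach is to rinse out the NMDA with artificial cerebrospinal fluid (ACSF), but this can leave some neurons irreversibly depolarized. In a well-mixed chamber, the fraction of drug remaining is exp(−flow × time/volume), so a 2 mL bath perfused at 3 mL/min takes two minutes to clear by 95%. NMDA probably persists longer in tissue, where depolarization removes the magnesium block and keeps current flowing. Discarding the casualties risks comparing only the hardiest cells from each region.

The remedy is to terminate the stimulus with the antagonist APV.

1. Prepare carbogenated ACSF containing, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate. Use it for every solution.
2. Prime separate ACSF, NMDA and APV lines, and match their delays.
3. Record the baseline at 32°C and 3 mL/min.
4. Deliver 20 µM NMDA for 3 minutes.
5. **Follow immediately with 100 µM APV for 5 minutes.** It must arrive just as NMDA delivery ends.
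6. Resume ACSF for the rest of the hour.

Give time-matched controls from each region only the APV step, since recording itself can change a cell. To confirm specificity, keep APV present throughout induction in other slices, which should prevent LTD.

Neurons should fire for a few minutes and then settle near their original resting potential. Expect currents to shrink by roughly a third, with little decline in controls. If cells stay depolarized, look for late APV arrival. If LTD is missing, look for early arrival or carryover. NMDA receptor responses will be obscured until the antagonist clears.

These settings come from young adult mice and are not proven optimal. Neither the frequency of washout failure nor the individual benefits of APV, magnesium and ascorbate were measured, so begin with a rat pilot and count the cells that fail to repolarize in each group.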